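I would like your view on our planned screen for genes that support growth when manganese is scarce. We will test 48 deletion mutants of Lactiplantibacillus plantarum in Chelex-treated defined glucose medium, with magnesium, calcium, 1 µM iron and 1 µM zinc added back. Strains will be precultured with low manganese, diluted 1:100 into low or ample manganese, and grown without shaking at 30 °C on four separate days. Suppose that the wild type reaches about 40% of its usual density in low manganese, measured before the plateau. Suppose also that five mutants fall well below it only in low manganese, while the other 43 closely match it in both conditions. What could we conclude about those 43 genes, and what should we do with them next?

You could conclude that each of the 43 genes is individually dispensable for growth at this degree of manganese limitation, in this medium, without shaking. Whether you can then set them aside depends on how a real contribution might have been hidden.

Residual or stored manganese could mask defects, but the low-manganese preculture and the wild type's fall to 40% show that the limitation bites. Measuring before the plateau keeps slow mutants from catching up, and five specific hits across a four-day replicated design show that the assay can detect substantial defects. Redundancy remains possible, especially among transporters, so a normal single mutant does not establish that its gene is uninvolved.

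The remaining question is whether something added back to the medium could stand in for manganese. Iron is the obvious candidate, because many bacterial enzymes accept either metal. L. plantarum, however, has a well-established manganese-based physiology, accumulating millimolar manganese while needing and taking up essentially no iron. A 1 µM supplement therefore offers no credible route to rescuing these mutants, and the poor growth of the wild type with iron present is consistent with that.

I would report the 43 as individually dispensable at the limitation tested and set them aside. Other conditions might call on other genes, as with any screen, but that is a separate question and does not weaken this result.

The effort should go to the five hits. Restore each deleted gene and check that growth in low manganese returns to the wild-type level, alongside an empty-vector control. This will distinguish a real requirement from a secondary mutation or an effect on a neighbouring gene. I am confident that the negatives exclude substantial individual contributions in this assay, although very small effects could lie below its resolution.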